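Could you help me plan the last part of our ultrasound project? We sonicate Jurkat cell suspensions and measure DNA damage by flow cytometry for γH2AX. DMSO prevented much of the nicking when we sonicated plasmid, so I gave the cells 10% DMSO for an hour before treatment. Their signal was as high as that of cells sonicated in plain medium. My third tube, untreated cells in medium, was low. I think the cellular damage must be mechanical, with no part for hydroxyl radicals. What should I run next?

Run cells with DMSO and no ultrasound. Concentrated DMSO harms cells, so it could be preventing radical damage while generating a signal of its own. Your three tubes cannot separate that from a lack of protection, and plasmid has no membranes or metabolism to upset.

Other scavengers can mislead in the same way. Carboxy-PTIO shields plasmid, yet can by itself drive lymphocyte comet damage past half the scale, where it stays with or without cold plasma. That finding has limited support, and other cells and assays show no harm or even benefit, so test each reagent in your own Jurkat cells.

1. Put unsonicated cells through the identical DMSO concentration, timing, temperature and staining. Include medium alone and a positive control such as etoposide.
2. If DMSO lifts γH2AX beyond the scatter among medium replicates, use less or incubate more briefly. Confirm that the reduced dose still protects plasmid, and change scavenger if no dose meets both requirements.
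3. Collect scavenger and vehicle samples at zero and several sonication times, staying below signal saturation. Do this on at least three independent cultures.
4. Graph the fluorescence before normalising. An elevated, level line points to the reagent. A normal origin and gentler slope mean protection. Only if the lines coincide from zero should you consider poor access, depletion or uninvolved radicals.
5. Provided both starting values are low and alike, compute protection as 1 − (S − S₀)/(V − V₀), with S and V the sonicated scavenger and vehicle signals and S₀ and V₀ their unsonicated partners. Do not use this to correct a toxic dose, because a high, level line would look perfectly protective.
6. Verify the answer with an unrelated scavenger or by spin trapping, since DMSO has other effects.

For now, write that the role of hydroxyl radicals in these cells is undetermined, that DMSO-induced damage is a possible confounder, and that the protection you saw applies to naked DNA.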